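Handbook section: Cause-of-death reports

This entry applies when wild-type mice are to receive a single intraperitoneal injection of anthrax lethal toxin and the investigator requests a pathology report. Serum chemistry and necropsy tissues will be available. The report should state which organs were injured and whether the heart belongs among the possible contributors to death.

1. **Book blood collections before dosing.** Schedule them for about 24 and 48 h, plus 6–8 h where practical. In one strain at least, troponin I, myoglobin and heart-type fatty acid-binding protein are high from roughly 6–10 h until 36 h, whereas illness seldom shows before 55–60 h. Necropsy blood can therefore read normal despite a damaged heart.

2. **Try the schedule on a few mice.** Measure troponin I and log the onset of signs, since the late decline is not seen in every laboratory. An early rise that disappears calls for the early collection. Elevation at 48 h calls for both, with a 72 h sample if values are still climbing and humane endpoints permit.

3. **Advance the schedule for animals that sicken quickly.** A highly susceptible knockout line can be moribund within about 36 h, with markers still high.

4. **Allocate groups.** Each terminal collection needs its own mice. Give every time point vehicle controls bled in the same way, so that handling effects are not read as injury.

5. **Avoid cardiac puncture where possible.** The needle can release the proteins being measured into the sample.

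6. **Consider saving heart tissue for electron microscopy.** A suitable fixative is 4% paraformaldehyde/2.5% glutaraldehyde. In wild-type mice, damage is visible this way at around 55 h, though not at 12 h. Routine sections are reported to look normal in such mice even while markers are high.

7. **Interpret the findings together.** An early troponin I rise probably reflects injury already under way, because the protein is specific to the heart and structural damage follows. Injury alone does not establish the cause of death. If the only evidence is normal terminal serum and unremarkable routine sections, enter "cardiac injury not excluded" in the report.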